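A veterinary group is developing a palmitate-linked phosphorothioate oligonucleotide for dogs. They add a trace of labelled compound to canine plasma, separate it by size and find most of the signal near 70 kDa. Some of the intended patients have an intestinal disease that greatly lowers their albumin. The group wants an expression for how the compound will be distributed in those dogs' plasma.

At equilibrium, each carrier holds free compound multiplied by w = C/Kd, where C is its molar binding-site concentration. Conserving total compound gives each a share of w/(1 + Σw).

The detector adds together similarly sized carriers, so 70 kDa does not establish albumin. Lowering albumin's weight benefits every competitor, including backbone binders such as albumin-sized histidine-rich glycoprotein. If these outweigh lipoproteins, the peak stays.

Measure canine affinities and patient concentrations, then sum shares by size. This outcome is unverified in dogs, so run patient plasma and identify carriers by depletion and add-back.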